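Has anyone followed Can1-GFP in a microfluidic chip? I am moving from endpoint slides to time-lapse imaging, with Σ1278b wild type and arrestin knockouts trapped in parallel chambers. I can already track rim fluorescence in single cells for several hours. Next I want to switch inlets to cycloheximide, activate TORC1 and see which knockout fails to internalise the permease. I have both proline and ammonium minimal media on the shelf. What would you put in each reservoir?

Fill both with ammonium medium, adding 50 µg/mL cycloheximide to the second. Keep arginine, lysine and histidine out, as substrates can bring Art1 into play. TORC1 activity still rises, and rim loss should require Bul1/2.

Proline's lower baseline is tempting, but cycloheximide then removes Can1 independently of Art1 and Bul1/2, so all your chambers could lose their rims. Data on that are sparse, so test a triple knockout if you have a spare chamber. If you must load cells in proline, switch to ammonium as the trigger, using ypt6Δ strains so that recycling cannot hide internalisation.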